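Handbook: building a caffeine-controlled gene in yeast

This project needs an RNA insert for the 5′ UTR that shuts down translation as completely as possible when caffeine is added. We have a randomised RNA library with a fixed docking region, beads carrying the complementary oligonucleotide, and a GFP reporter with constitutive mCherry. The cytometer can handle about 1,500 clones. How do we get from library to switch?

1. Divide the library between Capture-SELEX and column SELEX, keeping them separate. Capture enriches switches efficiently but loses aptamers that fold up their docking region, possibly including the strongest.
2. Run about seven capture rounds, eluting with 100 µM caffeine for five minutes. Stop after two clear rises in elution, because one sequence can take over.
3. Run about ten column rounds, which require no docking. Preclear on blank resin, bind to ligand resin, wash with twelve volumes and elute at 500 µM. Archive each round.
4. Clone capture rounds five and seven and column rounds six, eight and ten. Presort for expression, since silent clones cannot show repression.
5. Test 100 clones per pool, dividing GFP/mCherry without caffeine by GFP/mCherry with it.
6. When capture hits repeat, devote everything left to late column pools, even apparently inactive ones. Columns do not reward switching, so hits are rare. Finding one at frequency f with 95% probability takes about 3/f clones.
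7. Retransform outliers to exclude artefacts, then tune their closing stems.

Evidence on how often columns win is thin. Test your hits' hybridisation to see whether capture could have found them.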